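To learn whether a receptor must be cut in order to signal, you build an uncuttable version. A domain swap achieves that for fly Robo1. In its relative Robo3, cutting continues in cultured cells, for unknown reasons, while a partner that raises surface levels stops binding. Weak signalling could be blamed on the wrong thing.

Immunologists, meanwhile, identify antibodies against a gap in HIV's sugar coat by filling the gap and seeing which stop working. But one filling mutation also blocks antibodies to the site next door, inflating the count. Both alterations reach further than their labels admit.

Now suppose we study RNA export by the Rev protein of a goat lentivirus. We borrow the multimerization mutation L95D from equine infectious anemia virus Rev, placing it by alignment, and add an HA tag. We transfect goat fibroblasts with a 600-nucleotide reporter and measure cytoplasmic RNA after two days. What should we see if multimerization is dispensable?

You'd like to say normal export. Yet we're trusting one borrowed change to be selective, when a protein's jobs share parts. Just as Robo3 loses help reaching the surface, equine L95D loses nuclear localization, failing even on RNAs that tolerate poor multimerization. For the goat protein that's only a suspicion, but export could collapse and suggest a requirement that isn't there.

So check location by immunofluorescence and self-association by co-immunoprecipitation. In equine Rev, use L95D with a C-terminal SV40 nuclear localization signal, or the milder, normally localized E109K. Goat equivalents need those same checks. And since equine dependence tends to grow with RNA length, claim an answer for this short reporter only.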